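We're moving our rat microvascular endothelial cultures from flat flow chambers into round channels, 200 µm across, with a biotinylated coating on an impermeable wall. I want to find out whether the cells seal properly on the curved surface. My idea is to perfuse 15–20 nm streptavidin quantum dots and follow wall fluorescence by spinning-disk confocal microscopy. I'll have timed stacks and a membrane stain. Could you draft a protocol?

Use FITC-avidin to test the seal. On biotinylated substrates under flow, these cells give dots about four times the apparent baseline permeability of avidin, so your plan could make a good lining look defective. That is known for one dot formulation. Expect it in your round channels, and run both probes to check. Confocal sectioning is unlikely to separate dots under a thin cell from dots within it.

This protocol is a usable starting point, with no proven advantage over others.

1. In channels without cells, verify that signal is linear and the coating stays well short of saturation.
2. Perfuse FITC-avidin at 0.09 µM in Ringer's solution plus 1% albumin, and record luminal intensity. For a larger junction probe, run phycoerythrin-NeutrAvidin the same way. Give the dots their own channels.
3. Acquire a stack every 2 minutes for 20 minutes, each during a brief tracer-free flush. Sum wall and luminal signals over the same length of channel so that they are comparable.
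4. Divide the wall accumulation slope by luminal intensity and multiply by volume over wall area. For a cylinder that ratio is half the radius, or 50 µm here.
5. Add 10 nM platelet-activating factor, repeat, and map deposits onto cell outlines. Look for avidin along junctions, the larger protein where three cells meet, and dots over cell bodies. Expect very faint protein deposits before stimulation.

Dot crossing has not been established, as adhering or internalized dots could give the same picture. If you want to test it, load an unstimulated channel, flush with excess free biotin, and image. Detach the cells intact without protease, reimage, and subtract dot-free background. Confirm by staining that membranes are gone and the coating remains, and that dots in a cell-free biotinylated channel withstand identical handling. Calculate permeability only from the remaining signal, which supports crossing without identifying a route.

Otherwise, label the dot result apparent permeability. Approve the round channels if resting avidin accumulation along borders is no faster than in your sound flat cultures, after allowing for geometry.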